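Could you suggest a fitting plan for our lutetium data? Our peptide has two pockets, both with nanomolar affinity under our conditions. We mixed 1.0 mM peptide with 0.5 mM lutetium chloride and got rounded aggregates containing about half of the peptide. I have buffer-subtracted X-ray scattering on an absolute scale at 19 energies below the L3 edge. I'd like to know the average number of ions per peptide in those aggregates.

The standard choice is a homogeneous peptide–metal sphere, whose weakness is that it calls every ion in the particle bound. That matters when surplus lanthanide salt can collect inside aggregates. You supplied just one ion for every four tight pockets, so practically no free lutetium remains to collect. Use the standard model, since a salt phase would only add poorly determined parameters.

First, solve I = I_S + 2f′I_C + (f′² + f″²)I_R across your energies at every q, and verify that I_R ≥ I_C²/I_S.

Next, describe lognormal spheres of peptide·Luₓ and water. The complex has number density n = φdN_A/M, from its volume fraction, mass density and formula mass. With Z electrons per complex and n in Å⁻³, the contrast is Δρ = nZ − 0.334φ.

Then fit the three curves simultaneously to Δρ²P, Δρ·xn·P and (xn)²P, with P the common sphere factor. Keep d realistic and report x with its uncertainty.

Finally, check the mass balance. With about 0.5 mM peptide aggregated, your added metal limits x to about one.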